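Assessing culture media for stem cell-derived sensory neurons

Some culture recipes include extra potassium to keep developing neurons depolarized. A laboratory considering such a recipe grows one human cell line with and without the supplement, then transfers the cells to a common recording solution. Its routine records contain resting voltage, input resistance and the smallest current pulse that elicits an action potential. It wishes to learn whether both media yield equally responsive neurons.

Responsiveness should be tested with both fast and slow stimuli in each cell. Slow depolarization allows sodium channels to inactivate, which can expose deficits that a sudden pulse misses. Apply progressively larger 1 s ramps, then count spikes during 1 s steps at one to four times step rheobase. Judge the media chiefly by ramp rheobase and the share of cells responding. Neurons that spike only to steps are valid observations, censored at the largest ramp. Because derived neurons may differ from primary cells, establish that maximum in unsupplemented cultures first.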